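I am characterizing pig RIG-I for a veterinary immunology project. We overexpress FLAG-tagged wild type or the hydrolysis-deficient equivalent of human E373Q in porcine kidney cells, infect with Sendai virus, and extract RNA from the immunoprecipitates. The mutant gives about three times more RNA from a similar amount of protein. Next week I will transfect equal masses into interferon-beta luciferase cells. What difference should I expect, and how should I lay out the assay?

Plan for clear activation by the wild-type RNA and a signal near background from the mutant RNA.

Your yields might suggest one-third of wild-type activity, but that assumes the mutant still captures its full share of viral RNA. RIG-I uses ATP hydrolysis to leave host duplexes. Without it, the protein apparently becomes stuck on abundant host RNA, especially 28S rRNA, leaving little free for viral ligands. Host RNA takes the place of viral RNA, so the loss far exceeds dilution.

1. Define background with pulldowns of an irrelevant protein and an RNA-binding mutant from infected cells.
2. Add the pig equivalent of K270I. This ATP-binding mutant should recover stimulatory RNA although it cannot signal.
3. Calculate Y, the mutant-to-wild-type ratio of RNA yield per recovered protein. Compare 28S:18S ratios in inputs and pulldowns, since selective 28S enrichment suggests trapping on ribosomes.
4. Transfect about 250 ng per well of a 24-well plate, alongside a wild-type dilution series extending down to background. Subtract background, find the wild-type mass that matches the mutant signal, and divide by the mutant mass to obtain A.
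5. Calculate A × Y. Dilution alone gives about one, while a much smaller product means stimulatory RNA was lost. If the mutant is at background, use the lowest detectable wild-type dose to report an upper bound.
6. Quantify Sendai RNA in inputs and pulldowns, because the mutant could induce interferon and suppress infection. Also mix the two preparations to test for inhibition of the reporter.

This expectation rests on overexpressed human RIG-I, and the competition is inferred. Your dilution series and viral RNA measurements will show whether the pig protein follows it, so avoid promising an exact fold difference.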